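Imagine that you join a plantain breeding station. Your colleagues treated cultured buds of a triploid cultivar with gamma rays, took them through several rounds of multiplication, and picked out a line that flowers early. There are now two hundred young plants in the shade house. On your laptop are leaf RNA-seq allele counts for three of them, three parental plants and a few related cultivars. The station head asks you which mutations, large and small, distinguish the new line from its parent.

Set each plant against the parent on its own, and keep a large event even if only one plant shows it. Why? A bud contains many cells, radiation damages them differently, and multiplication deals their descendants out unevenly. A deletion could fill most of that shade house and still be missing from one of your three plants. Insist on agreement and you throw it away. Pool the reads and the intact plant puts the missing allele back.

For your baseline, take positions heterozygous in every parental sample, initially with more than ten reads overall and more than five for each allele. Now walk along each plant's chromosomes, marking losses wherever coverage is adequate. You want neighboring genes telling the same story, so examine both wide windows and runs of just a few genes. Comparing parent with parent shows you the background.

Next, look at the sites that stay heterozygous inside a run, including any that a SNP-cluster filter removed. With two copies left, there should be fewer of them, sitting at one half instead of one third or two thirds.

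What if only a fraction f of the cells lost the copy? Its unique alleles then sit at roughly (1−f)/(3−f), so deletion in half the cells gives one fifth. Keep these partial losses, and note which plants show each region.

Then go to the bench. Sequence two sites per region from genomic DNA, because a silent allele can imitate a missing one. Test dozens of plants for prevalence and several organs for chimerism, always beside the parent. Check copy number with digital PCR.

Point markers get their own list. Here you do demand agreement among all replicates, ideally from different batches, plus absence from related cultivars and validation in fresh plants.

Finally, tell the station head that your boundaries are rough, that unexpressed and homozygous regions are invisible, and that none of this proves what causes early flowering.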